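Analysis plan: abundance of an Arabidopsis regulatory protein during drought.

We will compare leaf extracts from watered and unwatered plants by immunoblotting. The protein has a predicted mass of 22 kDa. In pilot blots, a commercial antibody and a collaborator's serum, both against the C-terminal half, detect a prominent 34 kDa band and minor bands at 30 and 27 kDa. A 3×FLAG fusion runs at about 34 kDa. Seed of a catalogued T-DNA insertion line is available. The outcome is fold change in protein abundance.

Measuring the 34 kDa band straight away could report another protein's drought response. Both reagents may share a cross-reaction, and the acidic tag may have slowed the fusion into alignment with it. All three bands will therefore be assessed separately before quantification.

1. We will obtain an antibody against the N-terminal region.
2. Protoplasts will receive untagged construct, tagged construct or empty vector. Blots probed for the protein itself will establish the untagged position.
3. We will test the insertion line for full-length transcript, since catalogued mutants can retain it. If it does, we will substitute a verified knockout or knockdown.
4. Equal loads of depleted and wild-type leaf extract will be probed with every antibody, using a growth stage with high target mRNA. This comparison will carry the most weight.

Fold change will be calculated from the band that declines with depletion, is recognized through both regions and migrates consistently with the untagged product. Brightness will play no part in selection. Bands surviving effective depletion will be labeled probably nonspecific. If none qualifies, we will report apparent sizes without assigning identity.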